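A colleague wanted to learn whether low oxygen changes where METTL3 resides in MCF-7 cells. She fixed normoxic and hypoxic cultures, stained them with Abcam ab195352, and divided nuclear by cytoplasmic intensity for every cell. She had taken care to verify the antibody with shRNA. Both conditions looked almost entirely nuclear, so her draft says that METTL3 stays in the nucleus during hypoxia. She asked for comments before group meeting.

Most people would first lengthen the exposure or adjust background subtraction to look for faint cytoplasmic signal. Neither rescues this experiment, because ab195352 barely stains cytoplasmic METTL3. It sees both pools on denaturing blots, and it passes shRNA tests because the signal it does give is real. Her images could therefore look nuclear whether or not the protein moved.

She should repeat the staining with Proteintech 15073-1-AP, at the dilution that best distinguishes control from depleted cells in both compartments. WTAP-depleted cells can supply a positive control. Parallel cultures from every condition should be fractionated and blotted alongside whole-cell lysate, with purity markers. Ideally, she would also express tagged METTL3 in depleted cells and see whether tag and antibody staining shift together.

Once cytoplasmic staining is evident in the positive control, she can divide background-subtracted nuclear intensity by background-subtracted cytoplasmic intensity, reporting each separately too. These controls matter because the antibody difference is documented by only one laboratory. Her conclusion should wait until images and fractions agree in direction.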